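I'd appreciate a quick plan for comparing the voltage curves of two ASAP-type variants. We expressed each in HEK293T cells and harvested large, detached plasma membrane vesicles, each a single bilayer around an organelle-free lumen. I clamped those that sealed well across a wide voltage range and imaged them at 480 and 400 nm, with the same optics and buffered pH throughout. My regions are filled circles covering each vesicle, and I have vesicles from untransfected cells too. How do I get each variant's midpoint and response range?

Go ahead with the filled circles. In intact cells, they can collect light from sensor in internal compartments, probably acidic ones, that are bright at 400 nm and unresponsive to surface voltage. That is when you need to restrict measurement to the rim. Your vesicles contain no organelles, so their sensor lies in the membrane you are clamping.

Leave out the initial second or so of illumination for photoswitching. At each voltage, average the same circle in both channels and subtract the corresponding background from similarly sized untransfected vesicles. Be especially careful with the faint 400 nm signal. Divide corrected F480 by corrected F400 to obtain R.

For each vesicle, fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)], assuming your variants dim on depolarization. Vhalf is your midpoint, ΔR your response range, Rmax the upper plateau, and k the slope factor. Check that the data approach both plateaus, since otherwise the fit will be poorly constrained. Then compare the variants' parameters, counting each vesicle once.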